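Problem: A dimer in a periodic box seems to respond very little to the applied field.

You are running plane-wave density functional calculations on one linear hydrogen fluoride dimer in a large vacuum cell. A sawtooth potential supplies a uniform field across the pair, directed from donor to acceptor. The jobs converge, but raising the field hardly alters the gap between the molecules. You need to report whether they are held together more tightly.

Binding can grow while the contact length stalls, so calculate it directly. Relax one molecule, dipole aligned, with the same cell, settings and field. Report D(F) = 2E_monomer(F) − E_dimer(F), which rises as binding strengthens. A field-free reference would wrongly count each molecule's own stabilization.

Support the trend with the donor stretch's red shift from zero field, checked against the lone molecule's shift. Agreement is qualitative above roughly 0.5 V/Å. Near that value, a red shift may come without extra binding, so let D decide.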